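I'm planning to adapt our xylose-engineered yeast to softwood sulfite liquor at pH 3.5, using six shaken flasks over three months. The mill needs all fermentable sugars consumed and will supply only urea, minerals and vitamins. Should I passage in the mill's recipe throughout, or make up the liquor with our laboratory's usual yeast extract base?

Matching the mill is attractive, but its recipe is chosen for cost, and cells only display the abilities that their supplies permit. Retinal cells in fuel-free buffer show no nitric oxide response to red light, for example, although they respond when given pyruvate, possibly because it feeds respiration.

In your flasks, the hidden ability would be xylose use, which follows hexose and acetate consumption. Cultures on minerals can quit before that stage, and selection then probably acts just on surviving and starting promptly. Three months could buy you a tolerant strain that still wastes sugar.

Use yeast extract, at 10 g/L, in most flasks. Four of the six is a sensible though untested split. Reseed at no more than OD600 0.1, so that cell numbers cannot substitute for adaptation, and transfer once growth flattens and xylose is consumed. Experience is limited, but yeast evolved this way can retain xylose use without the extract. Since not every isolate does, make your final choice in concentrated liquor with the mill's recipe, judging residual xylose and biomass first.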